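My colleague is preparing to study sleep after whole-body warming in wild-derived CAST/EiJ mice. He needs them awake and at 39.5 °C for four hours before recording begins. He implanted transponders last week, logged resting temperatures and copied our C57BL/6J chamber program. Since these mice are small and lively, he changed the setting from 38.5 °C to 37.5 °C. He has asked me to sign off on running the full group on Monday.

Trimming a familiar setting by one degree is the customary precaution, but it is too small when strains can differ by five. For a body temperature of 39.5 °C, C57BL/6J needs air at 38.5 °C, whereas C58/J needs 33.5 °C and climbs beyond 40 °C at the higher value. His resting logs offer no protection, since C58/J is the cooler of those two before heating. Liveliness warrants extra care, although activity is an untested explanation for the difference.

Monday should become a pilot with two or three animals, because the CAST/EiJ requirement has to be measured. He should open at roughly 33.5 °C and check each mouse at five-minute intervals, relaxing to twenty at most once it is steady. Each rise of 0.5–1 °C must wait for a plateau below target. A mouse nearing 40 °C calls for less heat, and 40.5 °C or distress calls for removal and cooling, subject to veterinary agreement. I will sign off when all individual traces remain within 39–40 °C for a complete session.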